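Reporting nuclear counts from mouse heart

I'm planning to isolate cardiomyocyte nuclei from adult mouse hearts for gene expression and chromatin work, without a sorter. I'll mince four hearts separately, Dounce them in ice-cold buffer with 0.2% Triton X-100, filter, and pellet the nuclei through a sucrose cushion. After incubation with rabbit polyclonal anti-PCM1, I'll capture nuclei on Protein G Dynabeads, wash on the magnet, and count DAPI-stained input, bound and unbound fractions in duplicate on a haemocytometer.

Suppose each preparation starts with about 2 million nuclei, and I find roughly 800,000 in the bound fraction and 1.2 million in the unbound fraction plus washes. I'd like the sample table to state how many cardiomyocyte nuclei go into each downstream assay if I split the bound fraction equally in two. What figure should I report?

Halving the bound fraction gives 400,000 nuclei per assay, and your fractions add up to the input, so little has been lost.

Calling them all cardiomyocyte nuclei, however, assumes that the beads captured nothing else. DAPI stains every nucleus, and non-myocyte nuclei that stick to beads or travel in clumps would leave your totals balancing just as well. You captured 40% of the input, whereas cardiomyocytes typically supply roughly 20 to 35% of adult mouse heart nuclei. Your homogenate could be richer in them, but if it contains 30%, each half can hold at most 300,000, and at least a quarter of the material is from other cells. That would matter for both expression and chromatin profiles.

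To find out, stain a bound aliquot with a fluorescent anti-rabbit secondary and score the fraction with a continuous PCM1 rim, distinguishing this from fluorescent beads. Run a parallel rabbit IgG capture to measure nonspecific binding.

Report "approximately 400,000 PCM1-enriched nuclei per assay", and give a cardiomyocyte number only after multiplying by the measured purity.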